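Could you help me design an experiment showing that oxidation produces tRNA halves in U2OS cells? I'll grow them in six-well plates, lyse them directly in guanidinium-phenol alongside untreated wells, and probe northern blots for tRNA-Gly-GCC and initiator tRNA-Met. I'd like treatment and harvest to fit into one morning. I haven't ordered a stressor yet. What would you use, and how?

People tend to fear RNA breakage during extraction, but immediate denaturing lysis and untreated wells take care of that. The harder part is that your claim concerns a general process, while your experiment must use a particular compound. Any compound may act outside its advertised category, or reproduce only part of the process, so the choice can decide the conclusion.

Both familiar options carry that risk. Arsenite frees RNases from their inhibitor RNH1, but the antioxidant N-acetylcysteine (NAC) doesn't stop it, so you could credit oxidation wrongly. Hydrogen peroxide inhibits RTCB, the ligase that probably reseals cut tRNA, but doesn't detectably free the RNases. It gives few halves or none, so you could dismiss oxidation wrongly.

Order menadione. It causes both RNase release and RTCB inhibition, giving abundant halves, and NAC abolishes the response. Experience elsewhere is mixed, so regard your first run as a test of whether your cells behave this way.

Set up vehicle, 100 µM menadione, 5 mM NAC, and menadione plus NAC, and harvest after two hours. Aim both probes at the 5′ halves, which should be strong with menadione and back at baseline with NAC. Also probe for fragments of precursor tRNA-Tyr, which build up when RTCB cannot join its exons. Finally, repeat the rescue with a non-thiol antioxidant, because NAC might protect the cells just by reacting with menadione.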